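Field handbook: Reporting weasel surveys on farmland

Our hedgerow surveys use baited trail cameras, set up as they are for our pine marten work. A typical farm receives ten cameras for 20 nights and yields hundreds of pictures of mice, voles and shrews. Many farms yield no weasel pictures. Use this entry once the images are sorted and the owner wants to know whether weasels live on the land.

A quick report saying "weasels absent or scarce" would treat rodent pictures and success with martens as proof that the cameras find weasels. A working station can be busy every night while a resident species seldom comes near it. The first step below matters most.

1. Obtain weasel detection data for this exact setup from land known to be occupied. If none exist, alternate the cameras with another method, such as live traps, on the same occupied sites. Remove camera bait during trapping so that it cannot draw animals away. Published experience is mixed and rates do not transfer between species, so check which method works here.

2. Estimate p for each method as independent weasel detections divided by working trap-nights. Require ten minutes between camera events, because one visit can produce many photographs.

3. Calculate P = 1 − (1 − p)^n for the farm's n working nights. This is the chance of recording weasels at least once if they are present. For illustration, p = 0.001 gives only about 18% in 200 nights. To reach a probability C, allow ln(1 − C)/ln(1 − p) nights, which would be about 3,000 for 95%.

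4. Redo the calculation with the count's Poisson confidence limits, because small counts give loose estimates. A count of three has 95% limits of about 0.6 and 8.8. Also redo it with doubtful images included, to see whether identification changes the conclusion.

5. Distribute effort among hedgerows and sessions. The formula assumes constant, independent detection, and it flatters a survey when one animal supplies many of the reference events or the farm's population is sparser or patchier.

6. Check whether rodents are occupying traps or repeatedly triggering cameras. Heavy interference can change which method performs better.

7. Give P alongside every negative result, so that the owner can judge its weight. When P is low, write "inconclusive", draw no conclusion about absence or scarcity, and recommend the method with the better weasel detection rate.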